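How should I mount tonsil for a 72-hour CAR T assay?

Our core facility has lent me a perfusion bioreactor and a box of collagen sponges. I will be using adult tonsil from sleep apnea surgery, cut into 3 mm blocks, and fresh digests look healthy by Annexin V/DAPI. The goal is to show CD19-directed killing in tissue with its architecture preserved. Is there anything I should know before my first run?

Leave the sponges in their box, because they allow lymphocytes to leak away and give worse survival. Cast four blocks in 300 µL of 0.5% agarose at 40 °C, let it gel, and perfuse.

Dose the medium with CAR T cells at 24 hours and harvest at 72. Don't remove the agarose over pore-size worries. Small numbers get in anyway and cause measurable B cell loss, which you should assess against matched blocks receiving untransduced cells. The supporting evidence is modest, so check viability against each donor's fresh tissue.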